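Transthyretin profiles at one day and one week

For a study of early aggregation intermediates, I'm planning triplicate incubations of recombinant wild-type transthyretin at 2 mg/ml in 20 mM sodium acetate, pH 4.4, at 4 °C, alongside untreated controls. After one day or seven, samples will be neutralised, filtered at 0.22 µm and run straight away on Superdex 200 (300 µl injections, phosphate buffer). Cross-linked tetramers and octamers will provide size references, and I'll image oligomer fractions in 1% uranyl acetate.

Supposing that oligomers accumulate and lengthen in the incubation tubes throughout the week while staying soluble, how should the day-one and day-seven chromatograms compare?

Day seven should show a larger oligomer signal, shifted to earlier elution, and a correspondingly smaller peak at the tetramer position. At day one, expect mostly tetramer-sized material with a modest peak or shoulder around or ahead of the octamer reference. Untreated controls should stay tetrameric.

Longer oligomers have larger hydrodynamic radii and enter fewer pores, so a growing range of lengths gives a broader, earlier peak, reaching the void volume if they become large enough. Total area should stay similar, because soluble oligomers generally pass a 0.22 µm filter. Elongated particles elute early for their mass, so the references give only apparent sizes.

Could neutralisation erase the difference? It would have to dismantle or rebuild most of the oligomers within roughly the hour needed for a run. Free monomers can return to tetramers, but acid-formed transthyretin aggregates generally reverse slowly, and neutral pH disfavours further aggregation. Both samples receive the same treatment and are injected immediately, so the week's growth should remain evident, with longer particles in micrographs of the earlier fractions.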